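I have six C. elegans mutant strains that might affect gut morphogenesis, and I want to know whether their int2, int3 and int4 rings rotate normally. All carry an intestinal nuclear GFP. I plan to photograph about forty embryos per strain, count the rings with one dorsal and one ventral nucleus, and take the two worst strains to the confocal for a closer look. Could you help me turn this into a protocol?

Score cell membranes in all six strains from the start. Nuclei can lie dorsal and ventral while their cells remain left and right, so a strain in which rotation nearly always fails can look only mildly affected. Examining your two worst strains afterwards cannot recover one you have already discarded.

1. Cross in an intestinal membrane reporter and a general membrane reporter of another colour. Include wild type and an unc-6 or unc-40 control.
2. Collect confocal stacks at about 395–440 minutes of development, before movement interferes. Rotation starts near 340 minutes and is slow, so confirm the window in wild type.
3. Reslice transversely through each ring. Count along from the four-cell int1 and the germ-cell-associated int5, which both rotate little.
4. Draw the midline from the ventral neurons to the hypodermis between the dorsal muscle quadrants.
5. Find both boundaries between the ring's two cells. Call it rotated only if both have travelled the same way around the gut, leaving one cell roughly centred dorsally and the other ventrally. Boundaries still near the midlines mean no rotation, wherever the nuclei are. One shifted edge is insufficient.
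6. Record direction separately by following embryos from before rotation, about every eight minutes. Normally the right cell passes dorsally, which is clockwise from the anterior. A final image cannot tell you which cell began on the right.
7. List second rings with three or four cells separately as intercalation failures.

Compare each ring with stage-matched wild type, where you should expect some incomplete turns. Your unc-6 or unc-40 control should show failure of int3 and int4 in nearly every embryo. If it looks mild, revisit your scoring before judging the six strains. Do not extend these criteria to the posterior rings, which turn later.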